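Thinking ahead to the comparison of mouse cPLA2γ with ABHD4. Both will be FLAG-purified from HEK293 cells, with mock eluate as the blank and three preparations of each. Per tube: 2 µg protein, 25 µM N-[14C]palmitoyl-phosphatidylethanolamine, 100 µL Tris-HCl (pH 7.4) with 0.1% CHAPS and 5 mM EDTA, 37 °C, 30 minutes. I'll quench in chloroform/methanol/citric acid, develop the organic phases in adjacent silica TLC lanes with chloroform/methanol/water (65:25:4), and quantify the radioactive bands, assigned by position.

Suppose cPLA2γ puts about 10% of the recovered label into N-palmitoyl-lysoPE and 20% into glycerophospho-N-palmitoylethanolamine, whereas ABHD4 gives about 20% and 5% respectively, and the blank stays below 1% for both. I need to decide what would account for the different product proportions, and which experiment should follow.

The label sits in the amide-linked palmitoyl chain, so it remains with the head group as one ester cleavage gives N-palmitoyl-lysoPE and a second gives glycerophospho-N-palmitoylethanolamine. Total conversion is similar, at 30% and 25%, but the ratio of final product to intermediate is 2 for cPLA2γ and 0.25 for ABHD4. Such a small difference in reaction progress cannot explain that eightfold gap.

Assignment by position could conceal another product, but it would have to make up most of cPLA2γ's polar band. The obvious candidates, palmitate and N-palmitoylethanolamine, run far higher in this solvent. Phospho-N-palmitoylethanolamine could run low, but requires a phosphodiester cleavage expected of neither enzyme, and the EDTA and low blank argue against a contaminant supplying it.

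Extraction could lose some glycerophospho product to the aqueous phase. Citric acid favours its organic recovery and is too mild to cause appreciable deacylation during a quench. Any fractional loss there, or to tube walls, should be alike for both enzymes, leaving the eightfold contrast intact.

The incubation could also favour one enzyme. EDTA should disable neither, since cPLA2γ lacks the calcium-binding C2 domain and ABHD4 needs no metal. Tris at pH 7.4 and residual FLAG peptide should not cleave these esters appreciably. CHAPS, at about 1.6 mM, is below its critical micelle concentration but can still alter lipid presentation, so the rates apply to this mixture. It cannot itself generate the products.

The likeliest explanation is that cPLA2γ removes the second ester-linked chain more efficiently relative to the first, whereas ABHD4 lets the lyso intermediate accumulate. The next experiment should supply N-[14C]palmitoyl-lysoPE directly to both enzymes and the mock eluate in the same buffer, measuring initial rates over several substrate concentrations. cPLA2γ should form the glycerophospho product faster, by roughly severalfold at low substrate concentrations.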